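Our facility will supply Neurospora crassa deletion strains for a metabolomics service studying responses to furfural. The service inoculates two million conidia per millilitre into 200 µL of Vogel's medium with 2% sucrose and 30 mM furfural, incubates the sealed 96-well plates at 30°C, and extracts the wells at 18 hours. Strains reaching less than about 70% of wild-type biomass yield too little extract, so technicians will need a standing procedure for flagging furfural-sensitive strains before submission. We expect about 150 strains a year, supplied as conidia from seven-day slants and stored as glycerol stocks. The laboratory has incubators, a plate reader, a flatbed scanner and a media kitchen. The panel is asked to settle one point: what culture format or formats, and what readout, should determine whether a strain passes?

What you need to predict is quite narrow, namely whether a strain makes enough biomass in the service's wells by 18 hours. Your scanner makes colony growth on furfural agar tempting, and that would be cheap and easy to score. But colony spread mostly measures extension of established hyphae, whereas an 18-hour culture from conidia depends heavily on germination and the lag while furfural is detoxified. Furfural is also volatile, and its detoxification depends on cell density, so a vented agar plate gives a different exposure from a sealed, heavily inoculated well. A strain could pass one and fail the other.

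Would agar still help as a second test? If the two disagreed, you would believe the one that reproduces the service, so it could not change a decision. Shaken flasks would give more material to weigh, but they change the aeration. Nor do you need a prescreen for throughput, since 150 strains a year is about three a week.

The real objection to microplates is the readout. Neurospora forms clumps and surface mats, so optical density need not track mass. Short, inhibited growth should limit that problem, and reading several positions in replicate wells averages out patchiness, but a deletion with unusual morphology could still mislead. That justifies a modest calibration. As for the comparison, dividing by each strain's own untreated growth would isolate furfural sensitivity, but it could pass a generally slow strain that yields too little extract. Your denominator should be wild type in furfural.

I would use one format, the service's own sealed 96-well culture, with two million conidia per millilitre prepared as for submission, 200 µL of Vogel's with 2% sucrose and 30 mM furfural, and 30°C. Read multipoint OD600 at 18 hours, subtract the starting value, and pass strains whose replicate mean reaches 70% of wild type on the same plate. Before making this routine, check the optical cutoff once against dry weight from pooled wells, using wild type and a few weak or clumpy strains. I am confident in the format, and moderately confident in the exact optical cutoff until that comparison is done.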